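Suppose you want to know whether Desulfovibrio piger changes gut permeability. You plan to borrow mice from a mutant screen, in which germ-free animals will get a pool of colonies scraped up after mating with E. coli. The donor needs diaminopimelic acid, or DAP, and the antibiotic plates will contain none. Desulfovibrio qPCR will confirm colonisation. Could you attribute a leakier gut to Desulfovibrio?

First ask who else is there, which that qPCR cannot tell you. Mice given similarly selected Bilophila libraries, made with MFDpir, can pass E. coli DNA in their stool. If surviving donor is responsible, our pool could carry it too. So plate the dose and the stool in air, with and without DAP, include a donor control, and test colonies for a donor marker. Are both clean? Carry on, quoting your detection limit. Is E. coli there? Then call the exposure mixed, and reproduce the leakiness with pure Desulfovibrio before blaming it.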